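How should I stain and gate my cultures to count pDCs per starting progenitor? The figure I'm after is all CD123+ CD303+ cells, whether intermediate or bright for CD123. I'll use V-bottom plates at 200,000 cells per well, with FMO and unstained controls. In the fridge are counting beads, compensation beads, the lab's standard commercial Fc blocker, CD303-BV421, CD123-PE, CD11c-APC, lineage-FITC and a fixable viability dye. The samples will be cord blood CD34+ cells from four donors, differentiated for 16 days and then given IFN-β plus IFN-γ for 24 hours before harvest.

Sixteen-day cord blood cultures usually contain monocytic and other myeloid cells alongside pDCs, and many are intermediate for CD123. Because that range is included in the count, CD303 carries most of the burden of telling them apart.

The interferons act on these bystanders too. IFN-γ strongly induces CD64, the high-affinity Fc receptor, which binds mouse IgG2a well, and a common CD303 clone has that isotype. A standard dose of commercial blocker may not cover the increased CD64. Myeloid cells could then capture the antibody and appear as CD123-intermediate, CD303-positive cells. Neither the FMO nor the unstained control would reveal this, since both omit the antibody responsible.

Lineage-FITC will remove some such cells, but immature ones can be CD14-low. Excluding CD11c-positive or CD123-intermediate events would discard cells that the stated definition includes. The binding therefore has to be addressed during staining. Spillover among these fluorochromes is modest and is covered by compensation beads and FMOs, while sticky dead cells are removed by the viability dye, applied in protein-free buffer. Plate washes lose cells and beads unequally, so the absolute count belongs on an unwashed aliquot.

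The plan is to stain for viability, block with the usual reagent plus excess purified human IgG, around 1 mg/ml, and add the antibodies without washing. For each donor, include an interferon-treated well in which a concentration-matched BV421 isotype replaces CD303. If its CD123-intermediate cells resemble the FMO, the FMO gate can stand. If they are brighter, increase the block and restain spare cells, moving to an Fc-silent CD303 antibody if the signal persists.

Gate live, lineage-negative singlets, then all CD123-positive, CD303-positive cells, recording CD11c without excluding on it. Their fraction of live cells, multiplied by the bead-derived live total for the culture, corrected for any splits and divided by the CD34-positive cells seeded, gives pDCs per progenitor.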